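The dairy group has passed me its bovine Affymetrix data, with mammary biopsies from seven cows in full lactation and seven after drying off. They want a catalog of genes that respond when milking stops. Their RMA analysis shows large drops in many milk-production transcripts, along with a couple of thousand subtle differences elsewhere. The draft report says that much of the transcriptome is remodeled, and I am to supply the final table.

Those subtle differences carry the claim, so I need to know whether they track brightness. With so much going down together, RMA may have left a curved baseline, and a t-test would readily call that biology. A twofold filter would hide many artifacts, but their p-values would still flatter the FDR.

My first job is to plot the log2 difference between groups against their average, adding a smoother. Should it stray from zero, I'll need anchors. I'll drop the controls, rank within chips, and shed the rows with the largest rank variance over all fourteen chips in four equal batches until 5,000 remain. I must re-rank between batches, since plunging milk genes shift their neighbors' ranks.

Each row's reference r will be the mean of its middle 50% of values. For each chip x, I'll fit lowess (span 0.25) to x − r against (x + r)/2 on the anchors only, sparing the real decline, and subtract it everywhere.

I want flatter plots and tighter replicates before retesting. Any hits that disappear I'll label uncertain, since I don't know the truth.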